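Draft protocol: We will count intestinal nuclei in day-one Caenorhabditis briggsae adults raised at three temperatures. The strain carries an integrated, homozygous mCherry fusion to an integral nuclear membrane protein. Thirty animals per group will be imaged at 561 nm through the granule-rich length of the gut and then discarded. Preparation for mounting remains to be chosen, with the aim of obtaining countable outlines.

Comments: Cells losing the transgene, the usual counting worry, should not trouble an integrated line.

Nothing here requires a living specimen, although habit will suggest one to protect the label. Processing that ends life often leaves enough of a signal to read. Spiders kept for years in strong ethanol at room temperature can still yield RNA sequences, probably because dehydration slows decay. Your membrane-bound mCherry may likewise tolerate fixation, and excluding that option could leave nuclei hidden among granules and counts too low.

In adult C. elegans, brief exposure to 95°C water alone nearly removes gut autofluorescence at 488 and 561 nm, for unknown reasons. Nuclear membrane reporters generally persist, while those inside the nucleus do poorly and the lumen changes shape. Transfer to C. briggsae is only a suspicion, so pilot it:

1. Rinse tagged and untagged adults in S medium, leaving minimal liquid. Omit levamisole, which can elongate nuclei during fixation.
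2. Add about 1 ml of 95°C water, trying exposures from a few seconds to a minute. Cool promptly.
3. Image beside live siblings using identical settings.
4. Adopt the shortest exposure that darkens untagged guts, provided tagged nuclear rims keep their brightness and shape. Otherwise, count live.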